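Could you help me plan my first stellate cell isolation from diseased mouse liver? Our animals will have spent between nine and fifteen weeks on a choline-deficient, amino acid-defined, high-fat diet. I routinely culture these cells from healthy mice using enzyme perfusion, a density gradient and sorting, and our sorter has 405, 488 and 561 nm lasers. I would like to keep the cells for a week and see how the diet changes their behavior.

Plan on the liver itself carrying bacteria, probably from the gut. Technique that keeps healthy preparations clean can therefore fail consistently here.

1. After the EGTA perfusion, include penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL in all buffers, right through sorting. Continue antibiotics in culture and match your controls, because week-long effects are unknown.
2. Try one animal first, with chow and buffer-only wells, and examine them daily. Growth in the diet well alone implicates the tissue, which liver 16S qPCR can check.
3. Perfuse 50 mL of collagenase I (375 U/mL) with dispase (2 U/mL) at 6 mL/min. Mince, incubate for 25 minutes at 37°C, and spin at 600 g for 15 minutes. Discard the fat and wash in PBS before Nycodenz.
4. Expect fragile cells packed with droplets despite the fibrosis. Blue fluorescence alone may mix them with quiescent cells, so gate their green autofluorescence against chow, using a 100 µm nozzle at 25 psi.
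5. They appear to be stellate cells, but check for macrophages by co-staining CD45, F4/80 and desmin.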